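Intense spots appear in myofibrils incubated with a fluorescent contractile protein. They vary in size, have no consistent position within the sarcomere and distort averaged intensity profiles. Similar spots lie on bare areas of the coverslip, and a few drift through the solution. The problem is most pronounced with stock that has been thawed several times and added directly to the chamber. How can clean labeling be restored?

The spots are almost certainly protein aggregates, given that they also appear on bare glass and worsen with repeated thawing. Thaw a fresh aliquot, dilute it into labeling buffer and spin at about 100,000 g for 15 to 20 minutes at 4 °C. A cold microfuge at top speed for 20 minutes or a low-binding 0.22 µm filter will remove the larger particles. Take only the upper supernatant and remeasure its concentration. Myosin must be cleared in high salt and actin in G-buffer, or the good protein will pellet too.

Check the cleared solution on a blank coverslip before adding it to myofibrils. If spots return with time, the protein is precipitating under your incubation conditions, so lower its concentration, check pH and salt, and include 1 mM fresh DTT. Block the chamber with 1 mg/mL BSA and wash with several chamber volumes after labeling.

If fresh stock still aggregates, use gel filtration or relabel at no more than about one dye per molecule. Snap-freeze single-use aliquots from then on.

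Stuck aggregates rarely wash off, so start with new myofibrils. Existing images can be rescued by excluding affected sarcomeres with a fixed rule before averaging.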